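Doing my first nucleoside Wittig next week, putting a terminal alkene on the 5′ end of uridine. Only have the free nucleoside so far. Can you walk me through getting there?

I'd protect the 2′ and 3′ hydroxyls as TBS ethers, oxidise the 5′ alcohol, and run the Wittig the same day. Start with about 2 g of uridine and allow four days.

- Silylate all three hydroxyls with TBSCl (4.5 equivalents) and imidazole (9 equivalents) in DMF overnight, warming to 50 °C if needed. Extract into ether and wash well with water.
- Free the 5′ position with THF/TFA/water (4:1:1) at 0 °C, usually for two to six hours. Follow it by TLC, neutralise with bicarbonate while still cold, and purify by column.
- Heat the alcohol with IBX (3 equivalents) in acetonitrile at 80 °C for one to two hours. Cool, filter and concentrate. IBX can explode when heated dry, so use a shield. Dess–Martin (1.5 equivalents) in dichloromethane at room temperature is a good alternative.
- Stir methyltriphenylphosphonium bromide (4 equivalents, vacuum dried overnight) with potassium tert-butoxide (3.5 equivalents) in dry THF under nitrogen at 0 °C for 45 minutes. It should turn bright yellow. You need the excess because the uracil NH consumes one equivalent.
- Cool to −78 °C, add the aldehyde in THF, and warm to room temperature over two to three hours. Quench with ammonium chloride, extract, and column in roughly 20 to 40% ethyl acetate in hexane.

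The aldehyde is the awkward part, because it hydrates readily and streaks on silica. Skip the column, coevaporate it three times with dry toluene, and check for the signal near 9.7 ppm. Try 100 mg first, and store the rest as the alcohol.

The 2′,3′-acetonide (acetone, dimethoxypropane and catalytic tosic acid) saves a step and suits later acidic deprotection, but its aldehyde is more prone to elimination and water solubility. If the basic ylide causes decomposition, try the Nysted reagent with titanium tetrachloride. When you need the free diol, TBAF in THF removes both silyl groups.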